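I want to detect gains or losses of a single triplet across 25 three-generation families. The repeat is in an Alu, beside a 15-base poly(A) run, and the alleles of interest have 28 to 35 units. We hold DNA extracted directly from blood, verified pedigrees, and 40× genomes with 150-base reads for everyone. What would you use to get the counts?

Changes acquired in cell culture would be most people's first concern, but your DNA comes straight from blood. What catches my eye is how little of a read is left once it has crossed all the low-complexity sequence. The smaller that margin, the fewer randomly positioned reads reach firm ground on both sides, whatever the nominal coverage.

Your 35 triplets plus the poly(A) make 120 bases. With 10 bases of flank at each end, expect 20 × (150 − 120 − 20)/150 spanning reads for that allele, or barely one. Such scarcity is probably why standard callers can be at odds with long-read amplicons in most carriers of longer normal alleles at this sort of locus. An error in either parent or child could invent a change or conceal one.

Go to long-read amplicons for every family member from the outset, letting the short-read SNPs tell you which haplotype was transmitted. Place long-range PCR primers in unique sequence outside the Alu. About 3,000 nanopore reads through the repeat per person can support a consensus for both alleles, though the minimum isn't known. Process all generations with the same basecalling model and repeat boundaries. A deep consensus can still be systematically off, so verify a subset by fragment analysis before claiming single-triplet accuracy.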